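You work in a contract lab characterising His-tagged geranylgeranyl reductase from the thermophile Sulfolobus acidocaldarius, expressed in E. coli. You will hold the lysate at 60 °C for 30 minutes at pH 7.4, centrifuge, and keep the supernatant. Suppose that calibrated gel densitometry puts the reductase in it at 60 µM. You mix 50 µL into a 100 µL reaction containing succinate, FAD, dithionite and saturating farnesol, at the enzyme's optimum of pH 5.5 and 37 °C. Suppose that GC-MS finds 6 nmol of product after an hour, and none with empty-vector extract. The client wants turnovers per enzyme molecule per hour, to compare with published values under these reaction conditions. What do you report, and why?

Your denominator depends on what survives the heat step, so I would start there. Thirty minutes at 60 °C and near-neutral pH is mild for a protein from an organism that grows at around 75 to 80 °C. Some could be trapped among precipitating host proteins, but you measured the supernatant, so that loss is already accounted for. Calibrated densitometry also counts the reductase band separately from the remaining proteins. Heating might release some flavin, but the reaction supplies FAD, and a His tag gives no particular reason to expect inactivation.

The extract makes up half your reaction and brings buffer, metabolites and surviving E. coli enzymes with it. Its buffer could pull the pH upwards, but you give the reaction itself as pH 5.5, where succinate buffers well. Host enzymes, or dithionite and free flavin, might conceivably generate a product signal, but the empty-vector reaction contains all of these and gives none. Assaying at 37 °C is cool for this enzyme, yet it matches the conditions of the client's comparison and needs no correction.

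Is the enzyme you counted at pH 7.4 still dissolved at pH 5.5? Your 50 µL delivers 3 nmol, so 6 nmol of product gives 2 turnovers per hour only if it is. Many E. coli proteins have their lowest solubility around this pH, and aggregating host material could take the reductase with it. An activity optimum tells you where the enzyme works best, without guaranteeing that a heated extract stays in solution there.

That makes a loss plausible, but its size cannot be worked out. It has been found in experiments with this reductase, on thin evidence, that heat-enriched material tends largely to precipitate at pH 5.5, while affinity-purified enzyme stays soluble. The cause is unknown. Spinning down an acidified aliquot and running both fractions on a gel would reveal it.

Do not report 2 per hour for the comparison, because it risks substantially understating the rate. Repeat with unheated, metal-affinity-purified enzyme, eluted at pH 7.4 and acidified only as you assemble the reaction. Measure how much remains soluble under assay conditions, and divide by that amount.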